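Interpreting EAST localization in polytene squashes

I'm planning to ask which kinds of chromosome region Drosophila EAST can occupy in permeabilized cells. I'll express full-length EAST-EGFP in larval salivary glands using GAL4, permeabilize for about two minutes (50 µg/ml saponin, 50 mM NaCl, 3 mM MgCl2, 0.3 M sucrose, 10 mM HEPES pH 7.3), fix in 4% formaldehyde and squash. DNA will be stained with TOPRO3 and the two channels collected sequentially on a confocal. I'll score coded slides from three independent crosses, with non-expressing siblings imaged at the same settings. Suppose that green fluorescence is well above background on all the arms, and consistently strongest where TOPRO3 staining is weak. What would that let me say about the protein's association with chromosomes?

Let's start with what the green channel reports: where EGFP was held when the fixative arrived. Non-expressing siblings account for autofluorescence, and sequential collection makes bleed-through negligible. Bleed-through would also follow the bright DNA bands, whereas we see the opposite.

Could the tag be doing the binding? It would need enough affinity to stay on chromosomes through permeabilization and to favour their DNA-poor regions. EGFP is a small, soluble, somewhat acidic protein with little affinity for chromatin, and on its own it tends to diffuse through nuclei and leak from permeabilized cells. Lowering the salt to 50 mM is unlikely to turn it into a selective chromosome binder. An EGFP-only line would confirm this, but our reading needn't wait for it.

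Now let's imagine EAST had no chromosome association at all. We might fix some unbound protein in the surrounding nucleoplasm, and its exclusion from dense bands could give some inverse contrast. But to explain our result, that residue would have to stay with every arm through squashing. We would expect instead a haze or irregular patches, with the spaces beside the arms at least as bright as the interbands. Strong, reproducible signal that follows the arms is much better explained by association, and the same images let us check their edges.

So we can say that EAST-EGFP can associate with polytene chromosomes along all the arms under these permeabilization conditions, preferring DNA-poor, decondensed regions, meaning interbands and any puffs that we identify by morphology. That answers the question of which regions it can occupy. It leaves open whether the contact is with DNA, RNA or other proteins, whether those regions are being transcribed, and whether endogenous EAST sits there in intact cells.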